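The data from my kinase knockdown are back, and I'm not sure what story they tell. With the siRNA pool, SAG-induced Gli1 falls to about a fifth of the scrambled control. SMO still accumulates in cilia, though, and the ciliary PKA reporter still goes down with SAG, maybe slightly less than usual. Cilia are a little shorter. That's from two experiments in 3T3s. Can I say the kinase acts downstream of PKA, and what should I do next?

Not yet, although that's a reasonable working model. Your data suggest that the kinase is needed for full Gli1 induction at a step after SMO enters cilia. It could act at or downstream of PKA, in parallel with it, or through the cilium itself. Shorter cilia make that last option worth taking seriously, because transport defects can disrupt GLI activation while SMO still accumulates. Two experiments also can't tell you whether the slightly weaker PKA response is real, and a small change there could matter for transcription. Even SMO mutated in its PKA-binding motif can lower the reporter without inducing Gli1, so a drop doesn't prove that step is intact. Evidence on this is mixed, so check with the bypass experiment below.

First, make sure the effect is on target, since siRNA pools readily give misleading Hedgehog phenotypes. Test the individual siRNAs at about 10 nM, confirm knockdown, and rescue with siRNA-resistant wild-type and kinase-dead constructs. Get at least three independent experiments, recording cilium length and percentage ciliation. Match cell density too, because sparser 3T3s respond poorly to SAG.

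The most informative next experiment is to activate the pathway below SMO. Express dominant-negative PKA regulatory subunit or PKI, and separately knock the kinase down in Sufu-null fibroblasts, where signalling doesn't need cilia. Avoid H89, which inhibits too many other kinases. If knockdown still lowers Gli1 without SUFU, the kinase probably acts on GLI or transcription. If it blocks the response to PKA inhibition but spares Sufu-null cells, suspect ciliary GLI activation or release from SUFU. If both bypass the knockdown, it probably acts at or above PKA.

Alongside that, blot for full-length and repressor GLI3 with and without SAG, and stain for GLI2 at ciliary tips and for IFT88. Abnormal IFT88 distribution would point towards a transport defect. If the individual siRNAs disagree, move to CRISPR knockout before doing more mapping.

For now, you could write that "knockdown reduces SAG-induced Gli1 expression while SMO ciliary accumulation and suppression of a ciliary PKA reporter are largely preserved."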